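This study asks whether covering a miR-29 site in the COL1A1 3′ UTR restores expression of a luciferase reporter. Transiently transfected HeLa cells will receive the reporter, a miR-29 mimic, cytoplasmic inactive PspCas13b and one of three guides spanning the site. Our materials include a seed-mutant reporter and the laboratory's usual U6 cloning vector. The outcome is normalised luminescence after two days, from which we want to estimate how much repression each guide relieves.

We will express the guides from a modified U1 cassette, which yields capped RNA that reaches the cytoplasm. Our usual vector would leave most guide in the nucleus, away from both Cas13b and the site, and could make an effective spacer look useless.

The insert will run from the human U1 promoter (about 400 bp) through a +1 adenosine, the 30-nucleotide spacer and the direct repeat, to the native downstream region (about ten nucleotides) and the 3′ box. No snRNA body will remain, so stem-loop 4 and the Sm re-import signal are excluded.

Spacers must first produce knockdown with active PspCas13b. Those that do will be tested with inactive protein under U1 and U6. Protection will be the targeting signal divided by the promoter-matched non-targeting signal, with the seed mutant indicating full relief. Guide FISH will be done only with the protein co-expressed.

Weak protection under U6 will not be taken to mean that the site is unimportant. Conclusions will be limited to the supplied mimic, because protection from endogenous miRNAs is untested with this design.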